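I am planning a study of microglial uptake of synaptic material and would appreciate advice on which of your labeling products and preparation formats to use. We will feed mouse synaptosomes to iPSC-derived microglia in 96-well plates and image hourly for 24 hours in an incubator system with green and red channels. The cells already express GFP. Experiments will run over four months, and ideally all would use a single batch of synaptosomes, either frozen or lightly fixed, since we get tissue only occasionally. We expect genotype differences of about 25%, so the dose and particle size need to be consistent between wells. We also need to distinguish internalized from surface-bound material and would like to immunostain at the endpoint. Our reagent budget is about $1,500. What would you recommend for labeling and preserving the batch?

I'd label one unfixed batch with pHrodo Red succinimidyl ester and freeze single-use aliquots. It suits GFP cells and brightens in acidic compartments, so surface-bound material stays dim. Fixation alters the surface that microglia recognize, and even light formaldehyde fixation clumps suspended synaptosomes, making dose and particle size less consistent.

Label at about 2 to 5 mg protein/mL in 0.1 M bicarbonate, pH 8.3, without Tris or BSA, for an hour at room temperature. Pilot 20 to 100 µM dye first. Wash three times, resuspend in isotonic buffer with 5% DMSO, and mix continually while aliquoting. Freeze slowly and store at −80°C.

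After thawing, wash once, triturate identically, remove large clumps at 300 g for a minute, and dose promptly by protein from one master mix. Even unfixed synaptosomes aggregate with pelleting and delays, so check particle size under the microscope at each thaw. Titrate 1 to 10 µg per well and stay below saturation, which could hide a 25% difference. Use at least three differentiations, with both genotypes, a reference line, cytochalasin D and cell-free wells on each plate. Normalize red intensity to cell number.

pHrodo no longer reports uptake reliably after fixation and permeabilization. For the endpoint, stain a synaptic marker before and after permeabilization in different colors, or co-label some of the batch with Alexa Fluor 647 ester. Both need a microscope with additional channels.

Both dyes and cytochalasin D should fit within $1,500, but check current prices and prioritize pHrodo.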